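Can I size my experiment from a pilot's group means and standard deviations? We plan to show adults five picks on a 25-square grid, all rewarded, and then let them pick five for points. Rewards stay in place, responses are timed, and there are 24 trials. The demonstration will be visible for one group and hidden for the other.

Pooling participants can disguise a drastic change in a few as a small general one. With hidden demonstrations, some adults copy every choice, failures included, and the resulting gap gets mistaken for forgetting. In such designs you would classify individual strategies before planning around a memory effect.

That distortion requires failures to copy, and your demonstrations contain none. A person who repeats everything and a person who carefully selects the hits choose the same five squares and earn the same score. Copying therefore can't enlarge your gap. Use an ordinary two-group power calculation, with the pilot's standard deviations and the smallest difference you care about.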